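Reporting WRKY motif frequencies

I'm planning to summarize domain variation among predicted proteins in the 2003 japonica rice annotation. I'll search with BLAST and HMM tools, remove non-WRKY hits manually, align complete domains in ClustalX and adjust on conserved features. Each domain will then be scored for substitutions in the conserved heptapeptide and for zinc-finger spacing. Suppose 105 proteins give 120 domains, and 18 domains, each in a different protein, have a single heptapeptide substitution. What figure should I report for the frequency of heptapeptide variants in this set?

If the reported frequency later proved wrong despite clean alignments, the likeliest hidden source would be the predicted sequences themselves, since searching and alignment both take them on trust. Gene prediction errors, however, usually omit exons, misplace boundaries or join neighbouring genes. The heptapeptide is encoded by just 21 bases, normally within one exon and upstream of the domain's conserved intron. A faulty model would tend to lose it or truncate the domain, and would rarely change one residue while preserving everything around it.

Base errors could produce single substitutions, but the 120 motifs span only 2,520 bases. At rough error rates of one in 10,000 to one in 1,000, that means between zero and three affected motifs, far short of 18. Some models may never be transcribed, but that does not alter a count explicitly describing predicted proteins.

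The remaining risk is mixing denominators, because some proteins carry more than one domain. Scoring is done per domain, so the domain total is the appropriate denominator.

The figure to report is 18 of 120 domains, or 15.0%, with a single substitution in the WRKYGQK heptapeptide. Because each lies in a different protein, it is also correct to add that 18 of 105 proteins, or 17.1%, contain a variant domain. Both figures should be described as applying to the complete domains and predicted proteins recovered from the 2003 japonica annotation.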